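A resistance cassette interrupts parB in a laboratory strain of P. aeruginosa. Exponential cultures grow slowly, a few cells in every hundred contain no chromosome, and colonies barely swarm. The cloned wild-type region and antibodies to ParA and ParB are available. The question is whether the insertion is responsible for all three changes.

Start with what each measurement records. An anucleate cell comes from one division in which partition failed. Partition depends on ParA and ParB, which stabilize each other and cause trouble in either shortage or excess. A Western band averages millions of cells, so it can conceal small imbalances or mistimed expression.

It follows that normal bands cannot guarantee normal divisions. Indeed, a single-crossover integrant can look normal on blots while segregation and motility remain defective. Imbalance is only the likely reason, and how widely this applies across alleles is unknown.

Failure of an added copy therefore has two readings: the cause lies elsewhere, or the added arrangement works badly. Recreating the original arrangement removes the second possibility.

So integrate the wild-type region on a sacB vector, select excision on sucrose, and verify by PCR and sequencing that cassette, vector and duplication are absent. Compare parent, mutant, integrant and revertant under matched conditions, scoring growth, swimming, swarming and at least 5,000 cells for full segregation rescue. Recovery places the cause within the replaced region, whereas persistent defects suggest a secondary mutation.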